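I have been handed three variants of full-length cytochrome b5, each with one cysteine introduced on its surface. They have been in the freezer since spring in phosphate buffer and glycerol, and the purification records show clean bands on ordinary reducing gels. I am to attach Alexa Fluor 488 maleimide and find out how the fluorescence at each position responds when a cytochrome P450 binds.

After months without reductant, these cysteines may have paired into disulfide dimers, which those gels would have hidden. My habit is to add TCEP, but such a dimer can resist it and need about 10 mM DTT. With the thiol blocked, long labeling puts dye on lysines, and that probe could still respond to P450.

So I will first run each variant on nonreducing SDS-PAGE, untreated and after 30 minutes in 10 mM DTT at room temperature. I will adjust concentration and time until the band at twice the monomer mass is gone. The evidence for TCEP resistance is narrow, so TCEP can have a lane too.

Then I will reduce the batch, desalt thoroughly because DTT consumes maleimide, and immediately add fivefold dye for two hours at room temperature and pH 7.4. After removing free dye, I expect about one dye per protein, allowing for heme absorbance, and almost none on cysteine-free b5 treated alongside. Before any titration, tryptic digestion and tandem mass spectrometry must show dye on the cysteine alone.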